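Once spoiled frames have been cut from a brain scan, it seems reasonable to treat everyone's data alike. Yet some people lose far more frames than others, and their apparent brain connectivity can reflect how much was cut.

Food microbiologists meet something similar when identifying bacteria by one gene. Their method also picks up a sister gene, and throwing out those reads undercounts the species that mostly yield it. Both kinds of tidying leave a mark on the answer.

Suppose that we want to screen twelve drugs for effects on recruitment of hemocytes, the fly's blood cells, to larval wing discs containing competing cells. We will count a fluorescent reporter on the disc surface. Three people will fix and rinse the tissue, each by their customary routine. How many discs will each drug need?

A discarding step varies between operators here, and uneven discarding can masquerade as biology. Rinsing is our frame cutter and read filter. A heavy-handed colleague could make a drug look inhibitory, while a very cautious one could leave enough stray cells to hide a true effect. Extra discs won't cure that bias.

Nor should we keep everything, as the microbiologists can. Recruits probably grip better than strays, so selective loss supplies the signal. Experience varies among labs, so pilot zero to five gentle 10-minute washes on competing and control discs. Three or four should leave controls consistently sparse without clearing recruits. Give everyone the same number, duration and agitation, and only then calculate sample size from the scatter under that protocol.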